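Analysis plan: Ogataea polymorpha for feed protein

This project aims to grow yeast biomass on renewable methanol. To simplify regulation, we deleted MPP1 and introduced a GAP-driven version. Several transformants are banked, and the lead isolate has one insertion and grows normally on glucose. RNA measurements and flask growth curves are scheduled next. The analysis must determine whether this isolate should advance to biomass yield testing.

The primary comparison will be methanol performance across MPP1 copy numbers. Glucose growth cannot qualify an isolate, because demand for the activator rises on methanol, just when GAP-driven supply may decline. A single copy means slow growth in K. phaffii and none in C. boidinii. That knowledge rests on few strains, so we will measure the shortfall in Ogataea directly.

Strains: We will verify isolates with one, two and three copies. The reference will be the deletion carrying MPP1 under its own promoter.

Expression: MPP1, alcohol oxidase, DAS and FLD1 transcripts will be measured at 0, 1, 2, 3 and 4 hours, relative to ACT1 and the glucose-grown reference. The induced reference sets the level to match.

Physiology: Growth and supernatant formaldehyde will be recorded over several days. Persistent formaldehyde will suggest pathway imbalance, while none in a stalled culture will suggest little methanol oxidation.

Decision: The lowest copy number matching reference growth and clearance advances, since excess activator may also hurt. We will retain the native promoter if none qualifies or if the process requires expression to respond to methanol concentration, which rescued growth does not guarantee.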